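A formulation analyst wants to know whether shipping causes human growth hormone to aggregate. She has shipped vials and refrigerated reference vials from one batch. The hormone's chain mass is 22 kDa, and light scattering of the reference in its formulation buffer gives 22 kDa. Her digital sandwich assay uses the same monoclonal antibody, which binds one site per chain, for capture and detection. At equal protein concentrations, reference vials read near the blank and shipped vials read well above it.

**Question 1. When can this antibody arrangement mistake normal protein for aggregates, and could that happen here?**

It can do so when the normal protein has repeated subunits, as p53 dimers and tetramers do. One subunit binds the bead and another binds the detector. The remedy to test is a detector against an epitope exposed by unfolding. Here, the solution mass equals the chain mass, so the hormone is monomeric and that source of signal is absent.

**Question 2. What should she conclude about shipping?**

She should accept the usual reading that the shipped vials contain more aggregated hormone, counting any newly formed dimers. A captured monomer has no second site to offer, which agrees with the low reference readings. She has no reason to change antibodies.

**Question 3. How should she quantify the increase?**

She should measure replicate vials at several dilutions against a reproducible calibrator, such as silica particles bearing many copies of the epitope. She should fit a four-parameter logistic curve weighted by 1/y² and report particle equivalents, taking the detection limit from the blank mean plus 2.5 standard deviations.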